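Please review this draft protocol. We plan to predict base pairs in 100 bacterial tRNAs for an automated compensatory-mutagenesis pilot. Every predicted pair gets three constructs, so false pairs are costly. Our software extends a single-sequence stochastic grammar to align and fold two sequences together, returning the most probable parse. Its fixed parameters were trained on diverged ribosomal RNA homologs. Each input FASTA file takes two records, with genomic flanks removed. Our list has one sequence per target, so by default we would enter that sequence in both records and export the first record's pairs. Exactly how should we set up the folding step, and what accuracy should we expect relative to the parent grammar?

We might expect a duplicated sequence to give us the parent grammar's answer, since it adds no information. That requires the copies to align correctly and the pairwise scores to rank structures as the single-sequence scores would. Alignment of identical copies should be trivial, and trimmed flanks remove the risk of pairing with neighbouring sequence. The scoring is where we need to look.

Our model learned from diverged homologs, where stems reveal themselves through compensatory substitutions and many unpaired bases are strongly conserved. It will treat perfect identity as evidence. Let u be the probability that an unpaired base is unchanged, and s the probability that a whole base pair is unchanged. Duplication multiplies the odds of pairing two positions by roughly s/u², and nothing in training forces that to equal one. Purely for illustration, u = 0.8 and s = 0.5 give 0.78 per pair, or nearly a sixfold penalty on a seven-pair acceptor stem. A ratio above one would instead encourage spurious stems.

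Could a penalty just make our predictions conservative? We can't rely on that, because the most probable parse can switch to a different fold when one stem is lost, and the distortion varies with base identity. Each false five-pair helix would cost us fifteen constructs.

Training on rRNA is less worrying in itself, since tRNA stems follow the same pairing rules. Having one sequence per target is also a small obstacle, because bacterial tRNA homologs are plentiful and would supply the covariation our model expects.

We should therefore put the target first and a trimmed homolog with the same amino acid identity and anticodon second, aiming for divergence like the training pairs. Roughly 70–80% identity is our guess if that is unknown. Before ordering, we should keep only exported pairs consistent with the tRNA cloverleaf. With real homologs we can reasonably expect to beat the parent grammar on average, by an unknown margin. With duplicates, we run a real risk of doing worse than the parent.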